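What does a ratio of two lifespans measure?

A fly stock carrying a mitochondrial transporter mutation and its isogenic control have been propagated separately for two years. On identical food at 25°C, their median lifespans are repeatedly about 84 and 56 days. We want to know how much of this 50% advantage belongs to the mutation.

Suppose both genotypes naturally live L days, but a persistent infection costs the control a fraction f. The apparent gain is L/[L(1−f)] − 1 = f/(1−f). Losing one third thus yields 50% in every repeat, with no genetic effect. Nora virus, common and often symptomless, may cost that much, although evidence is limited.

Isolating the mutation's contribution requires making f zero. Screen both stocks by RT-qPCR and, if either is positive, bleach embryos of both. Recolonize without untested feces, which can restore infection. Then remeasure, retesting descendants and aged cohorts to confirm they stay clean.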